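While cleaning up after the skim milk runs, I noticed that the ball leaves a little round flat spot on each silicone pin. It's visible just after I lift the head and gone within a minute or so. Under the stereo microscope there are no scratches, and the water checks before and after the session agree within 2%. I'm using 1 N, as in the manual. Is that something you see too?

Yes, that's normal for silicone pins, and nothing you describe suggests damage. Silicone is soft enough that the ball presses a small contact patch into it at 1 N. Because it is viscoelastic, most of that deformation springs back at once and the remainder takes a little longer. A thin film of liquid or milk residue can also make the patch easier to see.

Your checks cover what matters: the mark disappears, the surface is unscratched, and agreement within 2% on water is very good for a soft contact. Carry on with the same pins at 1 N.

Just leave the head raised when you aren't measuring, since hours under load can leave a longer-lasting dent, and let the spot fade before loading the next sample. I'd replace the pins as a set if a mark is still there the next morning, the track turns dull or scuffed, or the water check moves outside its usual range and cleaning doesn't bring it back.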